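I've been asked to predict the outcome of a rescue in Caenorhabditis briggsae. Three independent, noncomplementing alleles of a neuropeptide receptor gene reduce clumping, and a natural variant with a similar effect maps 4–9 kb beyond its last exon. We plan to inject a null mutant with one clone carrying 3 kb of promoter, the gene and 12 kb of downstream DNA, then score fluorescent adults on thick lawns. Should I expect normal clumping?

The usual fear is that a background mutation causes the phenotype, but three independent alleles that fail to complement put that to rest.

What bothers me is that the construct ends soon after the last sequence known to matter. Comparing strains exposes only the regulatory sites where they happen to disagree. A gene with one outlying site may have others, identical in every isolate and much more remote.

This clone holds the variable site and little beyond it, so clumping could stay low, and we might wrongly decide that the variant acts through another gene. In C. elegans, exp-1 social behavior is restored by two fosmids together, giving 26 kb upstream and 40 kb downstream, and by neither separately. The extra DNA probably supplies enhancers or protects against silencing. That is one locus in another species, so I can suspect failure here but can't predict it firmly.

Covering the mapped interval is no assurance of having enough DNA. To check, I'll put overlapping clones with 25–40 kb on each flank into the first injections, starting at 10 ng/µL each. Beside them I'll run each alone, our planned clone and marker alone, with three lines per mixture and three assays per line. If my suspicion is right, the combination should restore clumping where the planned clone doesn't, and I can then trim inward.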